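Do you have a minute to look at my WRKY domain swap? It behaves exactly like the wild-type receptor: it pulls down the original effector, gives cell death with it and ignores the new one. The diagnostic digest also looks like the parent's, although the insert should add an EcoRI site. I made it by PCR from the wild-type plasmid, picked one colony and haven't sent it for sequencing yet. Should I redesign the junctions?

No, don't redesign yet. You have most likely picked the wild-type plasmid, which would explain both the missing EcoRI site and the unchanged behavior. Template carried over from PCR transforms very efficiently.

Send this prep for whole-plasmid sequencing today and pause the functional assays. If you use Sanger, read across both junctions with primers outside the swapped region. The result tells you what to do:

- If it is wild type, you have template carryover or possibly a tube mix-up. Screen another 8 to 12 colonies by EcoRI digest, or by colony PCR with one insert-specific primer and one flanking primer. Include the parent as a control and sequence two positives.
- If it is mixed, retransform a dilution and screen single colonies.
- If it is the correct swap, which would surprise me, check that the EcoRI site is present, repeat the digest with a known cutter as a control, and verify the strain or DNA actually used in your assays.

If every colony is parental, rebuild with the same design:

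- Use about 1 ng of template in a 50 µl high-fidelity PCR.
- Add 10 to 20 units of DpnI for 1 to 2 hours at 37 °C. The template must come from a dam-positive strain such as DH5α, since DpnI needs methylated DNA.
- Gel-purify the products before assembly.
- Transform a backbone-only control. Similar colony counts on both plates warn you that most are background.

If background persists, amplify from linearized template or assemble into a vector with a different antibiotic resistance. If you use Agrobacterium, make a fresh strain from the verified clone and relabel the old glycerol stock so nobody reuses it.

Then test the real swap alone and with each effector, with a blot for expression. The junctions become worth revisiting if that protein is unstable, autoactive, or binds the new effector without triggering cell death.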